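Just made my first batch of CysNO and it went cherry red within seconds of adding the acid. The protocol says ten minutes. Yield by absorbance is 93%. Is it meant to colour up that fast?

Yes, that's normal. Acidified nitrite reacts with cysteine within seconds at the usual stock concentrations, and cherry red is the right colour. The ten minutes is a margin to make sure the reaction finishes, and 93% is a good yield.

Keep to the protocol's timing, then hold the stock on ice in the dark and use it within an hour or two. CysNO decays much faster at neutral pH, especially with traces of copper, so neutralise or dilute it just before use, ideally in buffer containing about 0.1 mM DTPA or EDTA if your assay tolerates it. Dose from the measured concentration, and recheck the absorbance near 335 nm if it has been standing.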